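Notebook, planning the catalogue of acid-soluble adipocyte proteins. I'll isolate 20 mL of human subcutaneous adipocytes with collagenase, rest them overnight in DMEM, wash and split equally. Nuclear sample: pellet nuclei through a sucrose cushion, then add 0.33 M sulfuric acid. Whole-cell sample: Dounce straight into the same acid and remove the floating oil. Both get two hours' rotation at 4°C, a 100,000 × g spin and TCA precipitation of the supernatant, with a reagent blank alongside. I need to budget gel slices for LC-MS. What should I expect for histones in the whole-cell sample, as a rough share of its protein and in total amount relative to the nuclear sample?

First I need a ceiling. At roughly half a nanolitre per adipocyte, each 10 mL portion holds perhaps 15 to 20 million cells. With about 6 pg of histone per diploid nucleus, that gives around 100 µg at most. Total cellular protein should run to several milligrams, so histones start at only a percent or two, and it is tempting to expect faint bands in a crowded whole-cell lane.

But the share that matters is of protein still dissolved in 0.33 M sulfuric acid. Most cytosolic enzymes, cytoskeleton and membrane proteins should denature and either collect at the oil interface or pellet at 100,000 × g, while histones stay soluble. Basic ribosomal proteins are the usual competitors, yet these cells have only a thin rim of cytoplasm with relatively few ribosomes. FABP4 is small and abundant enough that some may survive. Albumin and collagenase carried over from isolation should be minor after the overnight rest and wash.

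Could all that fat keep histones out of the acid? I doubt it, since highly charged proteins have no affinity for triglyceride, and Douncing exposes chromatin to acid before I remove the oil. The fat is a greater threat to the other sample. Each nucleus lies flattened against an enormous buoyant droplet, and any that stay attached or become trapped in the fat cake will rise instead of crossing the sucrose. Further losses come from handling such a tiny pellet. The nuclear preparation therefore risks discarding much of its histone before extraction begins, and I cannot treat it as the benchmark for full recovery.

My forecast is that histones will make up roughly half or more of the whole-cell extract, some tens of micrograms, and exceed the nuclear sample in total amount, possibly severalfold. I trust that direction more than the exact percentage. I'll budget narrow slices across 11 to 17 kDa and the H1 region near 30 kDa, with broader cuts elsewhere.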